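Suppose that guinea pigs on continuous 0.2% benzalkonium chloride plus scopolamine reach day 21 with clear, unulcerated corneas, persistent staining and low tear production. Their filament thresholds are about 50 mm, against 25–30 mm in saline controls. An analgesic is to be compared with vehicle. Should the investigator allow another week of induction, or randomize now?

A baseline taken during an evolving injury can mislead if it precedes a reversal in the response. In this model, corneas are nearly numb around day 10, probably from acute damage, and become hypersensitive by day 21 under the same dosing. Starting in the numb phase would confuse that change with a drug effect.

These animals are already past it. They have no edema or ulcers, their eyes remain dry, and they are more sensitive than controls, so another week would only prolong their discomfort. The investigator should take the day 21 readings as baseline, randomize now, and treat from day 22 through day 35, continuing both inducing agents as usual.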